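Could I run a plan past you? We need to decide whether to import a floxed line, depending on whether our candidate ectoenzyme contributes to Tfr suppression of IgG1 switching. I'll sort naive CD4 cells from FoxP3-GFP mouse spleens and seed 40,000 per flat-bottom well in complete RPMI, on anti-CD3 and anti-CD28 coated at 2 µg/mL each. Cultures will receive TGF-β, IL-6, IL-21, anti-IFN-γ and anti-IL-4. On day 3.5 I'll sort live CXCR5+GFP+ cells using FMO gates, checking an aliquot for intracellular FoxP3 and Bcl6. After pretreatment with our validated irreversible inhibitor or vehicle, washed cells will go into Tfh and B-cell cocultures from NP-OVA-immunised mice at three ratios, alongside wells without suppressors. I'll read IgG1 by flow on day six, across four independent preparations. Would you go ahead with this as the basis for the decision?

The import decision rests on two things: whether the sorted cells behave as Tfr cells, and whether the enzyme stays off while they suppress.

Let's take the cytokines first. We are adding IL-6 and IL-21 to encourage a follicular programme, but both also activate STAT3, which opposes FoxP3 induction by TGF-β. Together with blockade of IFN-γ and IL-4, this is essentially a Th17 recipe. We should expect few GFP-positive cells, and those may be unstable intermediates. Most natural Tfr cells instead arise from existing regulatory cells and mature through contact with dendritic cells and B cells.

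Would the checks protect us? FMO gates define positivity, and FoxP3 and Bcl6 staining confirms expression on that day, but neither establishes stable Tfr function. Ordinary induced regulatory cells can also suppress these cocultures. Moreover, TGF-β itself induces ectoenzymes such as CD73, so our culture could create a dependence that real Tfr cells lack. Titrating the suppressors would not reveal that.

Next comes the inhibitor. Washing limits direct effects on B cells and Tfh cells, and vehicle controls cover the solvent, so carryover is a lesser concern. However, irreversible binding disables only the molecules present during treatment. Activated cells can replace surface enzyme well within six days, making an unchanged IgG1 result ambiguous. Coated antibodies are largely left behind at harvest, and the NP-OVA responders suit the question, so I see no reason to alter either.

I would not base the decision on this version, because I am fairly confident it risks testing the wrong cell type. We should make two changes. First, sort CD4-positive, CXCR5-high, PD-1-high, GFP-positive cells directly from draining nodes of immunised reporter mice, pooling animals as needed. Second, measure enzyme activity on treated cells over the coculture period, accepting a negative result only if inhibition persists. Reduced suppression by viable, treated Tfr cells would then support importing the line, whereas rapid enzyme recovery with unchanged suppression would leave the question open.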